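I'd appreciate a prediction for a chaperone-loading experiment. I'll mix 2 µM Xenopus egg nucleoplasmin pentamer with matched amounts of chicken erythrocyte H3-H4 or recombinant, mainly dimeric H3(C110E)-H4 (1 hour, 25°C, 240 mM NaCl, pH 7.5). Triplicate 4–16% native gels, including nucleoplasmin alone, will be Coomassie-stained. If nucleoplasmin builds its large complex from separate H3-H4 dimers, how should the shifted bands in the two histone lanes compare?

Native gel mobility depends on the charge, size and shape of the finished complex. Chicken H3-H4 exchanges between dimers and tetramers through the H3-H3 interface, which C110E disrupts while preserving the H3-H4 fold. If nucleoplasmin builds its complex from separate dimers, both preparations supply the same building block and should give the same final stoichiometry, provided that amounts are matched by mass or dimer equivalents.

One possible complication is protein source, since erythrocyte histones carry modifications that recombinant histones lack. To change the prediction, these would have to alter occupancy or net charge appreciably. Mature erythrocyte histones are only lightly acetylated, methylation preserves charge, and highly phosphorylated egg nucleoplasmin binds histones tightly. At 2 µM pentamer, modest affinity differences should barely affect loading. Recombinant wild-type H3-H4 would become useful mainly if the lanes unexpectedly differed.

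The introduced glutamate also adds one negative charge per dimer. That is small beside the charges of the histones and the chaperone's acidic tracts and phosphates, and a gradient gel separates substantially by size, so any displacement should be slight.

Both histone lanes should therefore show a slowly migrating complex at essentially the same position, well above nucleoplasmin alone, with broadly similar intensity and similar depletion of free pentamer. The mutant should not give a distinct half-sized complex. Matching bands would show that a stable preformed tetramer is unnecessary, although they would not reveal whether wild-type dimers pair up once bound.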